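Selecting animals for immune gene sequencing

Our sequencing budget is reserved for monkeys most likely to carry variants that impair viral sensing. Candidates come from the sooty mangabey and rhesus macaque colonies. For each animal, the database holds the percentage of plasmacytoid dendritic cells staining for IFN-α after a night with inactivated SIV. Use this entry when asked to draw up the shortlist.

Cells stain only for IFN-α they have retained, and mangabeys release theirs in an early, short burst. Ranking archived percentages could therefore select animals with intact sensing.

1. Check when brefeldin A was added, because an 8-hour addition can miss that burst.
2. Retest doubtful animals with 10 µg/mL added 2 hours after virus, harvesting at 18 hours, to trap early production.
3. Process their blood immediately, since waiting may weaken mangabey responses.
4. Measure early IFN-α mRNA before shortlisting, because strong induction argues against a sensing defect.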